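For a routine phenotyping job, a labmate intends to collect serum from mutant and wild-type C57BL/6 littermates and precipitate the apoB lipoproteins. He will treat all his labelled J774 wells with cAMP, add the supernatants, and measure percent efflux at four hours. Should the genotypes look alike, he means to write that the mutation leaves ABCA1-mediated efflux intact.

Matching totals would not support that sentence. Under these conditions cAMP raises efflux by two percentage points or less, about a fifth of the total at the outside, so a genotype difference in that portion is easily hidden. He should add triplicate wells without cAMP for every serum, with serum-free blanks for both conditions. After blank correction, stimulated minus unstimulated efflux gives each mouse's ABCA1 proxy, and negative values stay in. He should report both totals and draw his conclusion about the mutation from those differences.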